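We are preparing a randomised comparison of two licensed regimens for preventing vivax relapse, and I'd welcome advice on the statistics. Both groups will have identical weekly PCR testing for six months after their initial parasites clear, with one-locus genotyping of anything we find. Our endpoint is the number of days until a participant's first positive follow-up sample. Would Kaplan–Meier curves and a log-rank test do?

Yes, they would. Vivax timing goes wrong when unseen infection histories are modelled from one locus with relapse rate and detectability held constant: in simulated cohorts, that model shortens both blood-stage duration and time to relapse. Your endpoint comes straight from the date on a sample, so it requires no estimate of how long any infection lasted.

Record each participant's first positive visit, and censor those who stay negative at their last test. Then plot the curves, run the log-rank test and report the comparison as time to first positive sample.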